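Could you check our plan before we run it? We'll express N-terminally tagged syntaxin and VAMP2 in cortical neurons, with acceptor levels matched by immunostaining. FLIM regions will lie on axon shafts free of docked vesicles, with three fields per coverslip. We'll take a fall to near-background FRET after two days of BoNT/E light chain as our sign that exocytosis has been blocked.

Unequal acceptor expression is the usual worry, but you have matched it.

You are also letting proximity speak for function, which misleads wherever an early association survives a later failure. Cytomegalovirus, for example, can bind normally on ice despite an inhibitor that reduces its retention on warm cells.

In boutons you would have that trouble. The two uncut SNAREs stay about 16% bound, probably as binary complexes promoted by the active zone, so silenced terminals look active.

Your regions, however, contain no docked vesicles. Shaft FRET comes from cis complexes left by fusion, and it nearly vanishes after a day or two without exocytosis. The fall means what you take it to mean, so run the plan as written.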